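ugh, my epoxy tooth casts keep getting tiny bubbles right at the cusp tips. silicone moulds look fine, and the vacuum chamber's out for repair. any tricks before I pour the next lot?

The likeliest cause is air trapped in the cusp tips as the resin flows over them, so wet those first. Put a drop of epoxy in each mould and work it into every cusp with a fine brush or a blunted cocktail stick, flexing the silicone gently. Then fill slowly down one wall and tap the mould on the bench.

Thinner resin helps a lot. Use a slow-setting epoxy, stand the closed resin bottle in water at about 35 to 40 °C for ten minutes, and stir in the hardener gently. Mix small batches, since warmth shortens the working time, and make sure the moulds are completely dry.

If the moulds are small, a swing-out centrifuge works even better. Support them in balanced tubes with the cusps pointing down, spin for a minute or two at roughly 1,000 rpm, and top up. A pressure pot at 30 to 40 psi throughout the cure suits larger moulds, though hidden bubbles in the silicone can leave pimples on the casts.

Try two or three before pouring the lot. If the same cusp keeps failing, slide a piece of fishing line down to its tip to lead the air out. Fine pitting that persists in new addition-cure moulds may be hydrogen from the silicone, so rest those for a day.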